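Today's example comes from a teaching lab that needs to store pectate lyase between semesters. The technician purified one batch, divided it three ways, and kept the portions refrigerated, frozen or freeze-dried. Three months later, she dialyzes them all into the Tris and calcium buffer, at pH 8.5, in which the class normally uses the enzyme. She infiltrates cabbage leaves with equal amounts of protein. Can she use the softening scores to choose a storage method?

How much a pectate lyase softens a leaf depends on how near the infiltrated buffer is to that enzyme's pH optimum. When you compare different lyases, this can be decisive. Their optima may be far apart, so you measure each curve and give each enzyme a buffer that suits it.

But look at what is in her tubes. All three hold the same protein from the same batch. There are no competing optima here, and pH 8.5 favors no portion over another. What storage may have changed is how much of the protein still works, which is exactly what she wants to learn.

So yes, she can read the scores in the ordinary way. She should compare the portions within each leaf, repeat across several leaves, and judge them against a patch of the dialysis buffer alone. She looks after roughly five hours and again each day, diluting all three equally if they act too quickly to tell apart. Whichever treatment preserves the most softening is the one to use next semester.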